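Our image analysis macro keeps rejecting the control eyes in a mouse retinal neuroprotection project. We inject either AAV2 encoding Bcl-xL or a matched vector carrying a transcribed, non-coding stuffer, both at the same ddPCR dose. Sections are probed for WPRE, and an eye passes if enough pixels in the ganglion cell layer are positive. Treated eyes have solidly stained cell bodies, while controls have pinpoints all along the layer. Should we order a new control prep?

Keep the prep for now and drop the shared pass mark. A transcript with no open reading frame tends to give weak pinpoints, probably because it is held in the nucleus or cleared quickly. A coding transcript spreads through the cell body. Your macro rewards that filling, so it can fail an eye that received plenty of vector. Even a larger control dose may look weaker, and escalating it risks gliosis.

Reset the detection threshold using a few pilot eyes and uninjected retina, so that single pinpoints register above background. Across serial sections, outline the stretches of ganglion cell layer that contain labeled cells, then divide their area by the layer's total area. Compare that coverage between groups, and investigate eyes where labeling is absent or in the wrong place. Reserve intensity comparisons for eyes given the same vector.

If you need to demonstrate equal delivery numerically, measure vector DNA in spare retinas collected before the injury. That also gives you an independent check, which matters because this expectation comes from limited work in brain and the coverage approach is not validated.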